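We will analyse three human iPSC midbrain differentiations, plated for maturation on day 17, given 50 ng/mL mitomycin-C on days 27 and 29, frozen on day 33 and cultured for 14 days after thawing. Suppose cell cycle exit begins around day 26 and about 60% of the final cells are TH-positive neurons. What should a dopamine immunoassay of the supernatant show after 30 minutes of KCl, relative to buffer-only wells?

The assay sees dopamine accumulated in the supernatant, so I need cells that make it, store it and release it when KCl opens calcium channels. With 60% TH-positive neurons at about day 47, including two weeks of recovery from thawing, I expect that machinery to be working.

Could mitomycin-C have disabled it? It can damage DNA in non-dividing cells, but its crosslinks are chiefly lethal during replication. The dose is low, about 150 nM, and comes after cell cycle exit begins, so it should mostly remove lingering progenitors. To erase the response, it would have to nearly abolish secretion in neurons that remain alive and TH-positive 18 days later. That seems unlikely, although only untreated cultures could reveal a modest reduction.

What if there were no regulated release? Leakage from damaged cells and cross-reaction with L-DOPA or metabolites could still give a signal, but it should be similar in KCl and buffer wells. High potassium is unlikely to mimic a large increase, particularly if the assay includes the usual extraction step.

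I therefore expect clearly more dopamine with KCl than with buffer in all three differentiations, roughly severalfold, indicating that the treated, thawed neurons are capable of depolarisation-evoked release.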